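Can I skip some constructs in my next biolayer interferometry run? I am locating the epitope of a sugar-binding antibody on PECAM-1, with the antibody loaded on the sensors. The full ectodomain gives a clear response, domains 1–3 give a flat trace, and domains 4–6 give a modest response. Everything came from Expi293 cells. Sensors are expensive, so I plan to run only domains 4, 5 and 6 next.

Run all six, with the ectodomain as your reference. A flat trace from a larger construct can conceal a domain that binds well alone, despite matching host cells. Nobody knows how common that is, but it concerns the proteins, so using biosensors offers no protection.

Your modest response could also involve a sugar that is unnecessary on whole PECAM-1. For any responding domain, make one knockout per N-glycan site, counting complex ones too, and compare matched concentration series. Trust a hit once single or combined knockouts also reduce binding to the full ectodomain.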